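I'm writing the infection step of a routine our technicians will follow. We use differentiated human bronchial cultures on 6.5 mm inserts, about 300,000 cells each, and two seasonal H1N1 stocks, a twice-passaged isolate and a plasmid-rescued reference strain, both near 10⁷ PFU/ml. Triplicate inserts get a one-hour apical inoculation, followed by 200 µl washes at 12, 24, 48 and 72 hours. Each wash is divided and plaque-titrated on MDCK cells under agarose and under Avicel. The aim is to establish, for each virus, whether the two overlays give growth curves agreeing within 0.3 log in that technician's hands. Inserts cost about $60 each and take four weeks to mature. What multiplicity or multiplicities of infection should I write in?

We are comparing two overlays on the same wash, so whatever the multiplicity does to the infection, both assays receive the same virus. What we need from the dose is countable samples across a useful range of titres.

Could we need several multiplicities because the isolate and the rescued strain grow differently? They may well, but each virus is compared only with itself. Defective particles or interferon could lower yields at higher doses, but that affects both halves of a wash. The isolate might form small, indistinct plaques under agarose, but that is just the kind of disagreement we want to detect, and another dose would not help reveal it. We might also want to test agreement at both low and high titres, yet the time course should already provide those, and serial dilution brings them to similar counts per well. A second multiplicity would cost six more inserts, or $360 per technician from a four-week supply, for little extra information.

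Where the dose does matter is the earliest wash. We have at most 100 µl per overlay, and 0.3 log is only twofold. With ten plaques under each overlay, counting error alone gives a standard deviation of about 0.19 log on the difference, whereas fifty plaques brings it to about 0.09. A multiplicity of 0.001 gives just 300 PFU per insert and risks sparse 12-hour counts. The common 0.01 would probably work, but 0.1 gives us more margin while still leaving most cells uninfected initially. The curve may level off by 48 hours, but plateau samples remain valid for comparing overlays. Stock is no constraint, since 30,000 PFU is about 3 µl.

We should write in a single multiplicity of 0.1 PFU per cell for both viruses, meaning 3 × 10⁴ PFU per insert, delivered for example as 100 µl of stock diluted to 3 × 10⁵ PFU/ml. We can be confident that one dose is enough for this purpose, and reasonably sure that this one will give countable washes throughout.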